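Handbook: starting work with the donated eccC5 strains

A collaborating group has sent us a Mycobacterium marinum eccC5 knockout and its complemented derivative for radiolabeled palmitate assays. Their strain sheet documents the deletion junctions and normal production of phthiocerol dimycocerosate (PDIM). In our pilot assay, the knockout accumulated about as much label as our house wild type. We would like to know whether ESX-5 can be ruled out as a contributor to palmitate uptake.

Complete these steps before accepting a negative result. Cells ordinarily need eccC5, and a permeable outer membrane relieves that need. A surviving knockout may thus have an unrelated leak that lets palmitate bypass its usual route. The strain sheet cannot exclude this, since PDIM loss is only one way to become leaky.

1. Request the donors' exact parent, because our wild type has a different culture history. If they permeabilized the knockout deliberately, obtain an equally permeabilized parent.
2. Culture parent, knockout and complemented derivative side by side. The derivative is indispensable, as any background fault remains after eccC5 returns. Include a known leaky strain, such as one expressing MspA, where possible.
3. At OD600 1.0, mix one volume of culture with nine of 0.5% agar at 37°C. Overlay 10 ml per 7H10 plate, making at least three plates each so that scatter can be estimated.
4. Place a disc containing 200 µg ampicillin and 25 µg clavulanic acid on each. Clavulanic acid protects ampicillin from the native beta-lactamase, and both must reach the periplasm.
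5. Incubate to an unbroken lawn and record π × (diameter/2)². Weigh differences against scatter and the leaky strain, because no pass mark has been established.
6. If knockout and derivative are both hypersensitive, verify that the derivative secretes PE_PGRS proteins. If it does, complementation worked and a secondary defect is likely. Report only effects reversed by complementation, restricted to this background. Normal palmitate uptake then cannot rule out ESX-5.
7. If both match the parent, accept the stocks but reconfirm the knockout, whose viability is now unexpected. Other mutations are still possible. If only the knockout is hypersensitive, eccC5 itself is implicated, which would be unusual.
8. Corroborate close calls by ethidium bromide uptake, since growth rate and peptidoglycan changes also affect ampicillin sensitivity.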